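PCR on cat faeces is meant to reveal intestinal parasites. Automated extraction, however, can deliver inhibitors along with the DNA, delaying amplification until an infected animal appears clear. Washing the faeces with chloroform and methanol beforehand reduces the problem.

Enzymatic trimming prepares chondroitin sulfate sugar chains for mass spectrometry. Nucleic acids that purify with the chains inhibit the enzyme, leaving remnants too long for the usual search, unless a nuclease is used first. Both methods undercount because of what accompanies the target.

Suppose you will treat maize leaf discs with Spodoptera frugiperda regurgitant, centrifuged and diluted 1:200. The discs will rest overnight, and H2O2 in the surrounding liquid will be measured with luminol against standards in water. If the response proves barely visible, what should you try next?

Again, a complex fluid enters the reporting reaction, and may hamper it while leaving the standards untouched.

| Case | Accompanying material | Vulnerable step |
|---|---|---|
| Parasites | Faecal inhibitors | Amplification |
| Sugar chains | Nucleic acids | Trimming |
| Maize | Regurgitant constituents | Light emission |

Maize might thus be wrongly judged insensitive. With rice strips, crude Mythimna loreyi secretions suppress luminol light even at 1:500 and can mask the whole burst. For your insect this is only a suspicion.

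Test it without tissue. Read water, crude regurgitant and dialyzed regurgitant at working strength, five minutes after adding either 2 µM H2O2 or none. A smaller gain than in water indicates interference.

If you find it, borrow the rice remedy instead of heating or diluting. Dialyze at 3.5 kDa, apply the retained fraction at about 1:100, and follow the discs for five hours. Because this cleanup acts on the stimulus and can remove small elicitors, confirm that the fraction still provokes a response.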